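How much of a result is made while preparing it? A chemist heating a two-sulfur compound to remove its methyl groups can instead lose a sulfur and close a ring, possibly because the ring is especially stable. The spectrum looks deceptively like the intended product's.

A biochemist making protein in cell lysate can unwittingly get it phosphorylated, hastening its protection in a later degradation assay, so too little seems degradable. Both have relied on a step that quietly does a second job.

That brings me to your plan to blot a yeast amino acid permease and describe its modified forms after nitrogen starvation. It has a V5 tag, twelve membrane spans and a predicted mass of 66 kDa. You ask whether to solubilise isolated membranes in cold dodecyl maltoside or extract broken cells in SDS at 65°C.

Hot SDS is your reaction flask or lysate, and its second job could be aggregation, inflating your count of modified forms. Even at 65°C, most of a multipass protein can form one neat band about a quarter above the monomer, passing for a glycoform, while the monomer runs below prediction despite any sugars. For your permease, that is only a suspicion.

Phosphates can be removed afterwards, but these aggregates are permanent, so take your first option. Use 1% dodecyl maltoside overnight at 4°C, clarify, and leave overnight in reducing sample buffer at room temperature. Before naming any band, run a hot SDS extract next to it, and distrust upper bands that swell as lower ones shrink.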